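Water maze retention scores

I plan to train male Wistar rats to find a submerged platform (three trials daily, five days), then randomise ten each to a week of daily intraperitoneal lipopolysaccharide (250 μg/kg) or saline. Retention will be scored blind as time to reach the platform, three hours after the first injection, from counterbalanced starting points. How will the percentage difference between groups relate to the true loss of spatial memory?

The percentage difference will probably overstate any loss of spatial memory, and you could see a sizeable difference with no memory loss at all.

Three hours after a first injection of 250 μg/kg lipopolysaccharide, rats are acutely sick. Cytokines are high, temperature regulation is disturbed, and the animals are lethargic. Time to reach the platform depends on swimming speed and effort as well as on knowing where to go, so a rat that remembers perfectly but swims slowly or pauses to float will score as forgetful.

As a rough illustration, a 2 m route takes 8 seconds at 25 cm/s and 10 seconds at 20 cm/s. That is a 25% apparent deficit along an identical path. Well-trained rats have short latencies, so a few seconds of hesitation adds a large percentage. Inflammation may also impair retrieval, but latency cannot tell you its share. Randomisation, blinding and counterbalanced starts do not help, because the sickness comes with the treatment and affects only that group.

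Instead, run a tracked probe trial with the platform removed, and score target quadrant preference and mean distance from the former platform position. Report swimming speed, floating and wall hugging alongside these, then use visible-platform trials to check movement and motivation. Ideally, test once activity and food intake have recovered, for example a few days after the last injection, with the same delay in controls. That would also capture the week of treatment, whereas your current test reflects only one dose. Poorly targeted searching in rats that swim normally would be good evidence of a memory deficit.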